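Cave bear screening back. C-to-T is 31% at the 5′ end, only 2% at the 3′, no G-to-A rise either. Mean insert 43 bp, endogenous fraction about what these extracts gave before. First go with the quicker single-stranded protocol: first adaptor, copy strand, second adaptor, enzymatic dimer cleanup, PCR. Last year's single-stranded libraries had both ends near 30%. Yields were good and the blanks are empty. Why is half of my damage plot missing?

My best bet is the dimer cleanup. Check whether it uses UDG and APE 1 to cut a uracil in the first adaptor. UDG also attacks your sample's deaminated cytosines, and can erase the 3′ signal while yield and mapping look normal. Why the 5′ signal survives is unclear. Copying first doesn't guarantee protection: with topoisomerase ligation, the copy only gains its second adaptor by fill-in after digestion. No G-to-A rise is normal for single-stranded libraries.

To confirm, split one fresh prep before the cleanup and amplify with and without it, alongside the old protocol. Keep any fill-in step and use a uracil-tolerant polymerase. If skipping cleanup restores the signal, omit the enzymes and order an HPLC-purified, 5′-phosphorylated adaptor with a dSpacer, a stable abasic analogue, replacing the uracil. It suppresses dimers less well at very low input and may not suit other ligation chemistries, so run a blank and a dilution series, with gel selection as the fallback. If only the old protocol restores the signal, return to its first ligation, as the new one may disfavour molecules ending in uracil.

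If there is no UDG, the last base in your plot may not be the molecule's true 3′ end. Some quick protocols add a short, low-complexity tail while attaching the first adaptor. Leftover tail displaces the damage inwards, while a fixed trim or soft clipping can remove the damaged bases with it. A wrong adaptor or UMI setting can do the same. Check whether your protocol tails, then reprocess the raw reads, removing only the added bases and mapping end to end with BWA aln (-l 1024 -n 0.01 -o 2). Variable tails leave the boundary ambiguous, so recovery may be partial.

Also inspect the bases just before the adaptor in raw reads, and plot composition and all mismatches over the last 15 aligned positions. A low-complexity run or displaced damage peak indicates extra bases. Genomic bases present in raw reads but absent from alignments indicate overtrimming. Clean junctions with few terminal Ts suggest loss during the prep. Running last year's FASTQs through the same pipeline is a useful control.

These libraries remain useful for screening, with authentication resting on the 5′ damage. Before genotyping, remember that displaced damage can escape your usual end masking.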